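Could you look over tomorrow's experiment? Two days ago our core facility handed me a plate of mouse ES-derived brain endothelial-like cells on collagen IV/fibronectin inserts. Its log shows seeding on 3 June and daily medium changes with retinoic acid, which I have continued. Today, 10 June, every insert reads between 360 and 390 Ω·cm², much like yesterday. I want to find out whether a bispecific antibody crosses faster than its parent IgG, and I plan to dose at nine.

Go ahead and dose at nine. Your inserts are ready for an ordinary transport experiment.

These mouse cells cause trouble when they are used just two or three days after seeding, as many human models are, because they are still leaky and different antibodies can appear equally permeable. Yours were seeded on 3 June, which makes tomorrow day 8. The handover date has no bearing on their maturity. Their resistance is steady and above the 300 Ω·cm² used for antibody work, so there is nothing to gain by waiting.

Take the routine resistance reading in the morning, then apply the bispecific and its parent at equal molar concentrations to separate inserts. Run a non-transported antibody of matching size and cell-free filters alongside them. Sample the lower chambers at several times, and divide each accumulation rate by membrane area and starting concentration to obtain Papp. Correct it using 1/Pe = 1/Papp − 1/Pblank, then compare both antibodies with the control. Any advantage for the bispecific will still need confirming in animals.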